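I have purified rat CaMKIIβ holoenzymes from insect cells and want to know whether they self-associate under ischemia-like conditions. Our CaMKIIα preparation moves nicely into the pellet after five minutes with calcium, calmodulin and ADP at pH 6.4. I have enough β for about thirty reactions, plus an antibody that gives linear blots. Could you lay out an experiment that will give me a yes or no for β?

Collect the β clusters at 100,000 × g for 30 min at 4 °C. The 16,000 × g spin that suits α leaves most of them suspended, probably because they are smaller or less dense, so it could give you a false no.

Beforehand, clear your stock at 100,000 × g for 45 min at 4 °C to remove old aggregates. Incubate 0.5 µM cleared kinase in low-salt buffer at pH 6.4 with 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2 for 5 min at room temperature. Make controls at pH 7.4 with EGTA and no calcium, calmodulin or ADP.

Spin equal volumes, blot pellet (P) and supernatant (S), and report P/(P + S) for both conditions, with their ratio. Some free holoenzyme will pellet, but your controls measure that. If they mostly pellet, recheck the stock and shorten the run.

A reproducible rise over control is your yes, though you should expect less than with α. To compare the isoforms, also spin both at 16,000 × g.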